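Can a cell glow with a protein it never made? In roots it can. Some of a red reporter meant for the endoplasmic reticulum stays free and slips into adjoining cells, so the promoter driving it seems active there too.

Similarly, in worms, a fluorescent antibody fragment binds receptors on a neuron's surface and then rides inside with them. Much of the brightness probably comes from within, exaggerating the surface supply. Both signals are read after they have had time to move, which brings me to your plan.

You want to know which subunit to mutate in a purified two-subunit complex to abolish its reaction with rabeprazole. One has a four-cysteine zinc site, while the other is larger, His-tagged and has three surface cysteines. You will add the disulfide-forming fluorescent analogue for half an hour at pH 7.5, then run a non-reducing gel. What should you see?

You too are inferring a starting point from a final position, and a marker that can leave will credit whatever receives it. The zinc site is your expressing cell, and the partner is its neighbour. Your label travels by chemistry, as free thiols attack the disulfide and release or take the probe. I would expect a faint, diffuse target band and quite possibly a labelled partner, tempting you to mutate the wrong protein.

Cap those thiols beforehand with N-ethylmaleimide (NEM). It happens that zinc-bound cysteines largely resist it yet still capture the probe. Mix 10 µL each of 0.2 mg/mL protein and fresh 40 mM NEM, without reductants or chelators. After ten minutes, leave the NEM in and add 10 µL of 3 µM probe. Allow just 2.5 minutes at room temperature, then go straight into non-reducing sample buffer.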